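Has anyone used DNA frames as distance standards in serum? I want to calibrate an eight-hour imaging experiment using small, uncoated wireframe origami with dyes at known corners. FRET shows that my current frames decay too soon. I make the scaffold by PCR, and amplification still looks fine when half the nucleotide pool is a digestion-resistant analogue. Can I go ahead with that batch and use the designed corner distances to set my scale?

**Best answer:** Assuming those are α-thio-dNTPs, don't calibrate with that batch. At 50%, scaffold amplifies adequately but assembles poorly, so your distances would be unreliable and the frames easily degraded. Even 35% disturbs folding, and piling on staples probably won't help. Use 15–20%, for example 40 µM analogue with 160 µM regular dNTP per base. Expect about double the unmodified survival over ten hours, with many frames still lost. This guidance comes from just one design, so verify shape by atomic force microscopy against ordinary frames, and track FRET throughout your imaging period.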